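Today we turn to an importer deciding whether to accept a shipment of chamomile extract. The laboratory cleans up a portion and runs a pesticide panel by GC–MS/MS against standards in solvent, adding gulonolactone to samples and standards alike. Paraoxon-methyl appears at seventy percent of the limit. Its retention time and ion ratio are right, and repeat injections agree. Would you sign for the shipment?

Please hold it, because it may be over the limit. You have learned that matrix covers active sites and makes oxons read high. Yet paraoxon-methyl and fenchlorphos oxon can read about half their true level in herbal extracts, with all those checks passing.

Doesn't having protectant in every vial even things out? It need not. Gulonolactone together with matrix may itself cause the suppression, even while it helps compounds such as deltamethrin. The mechanism is unproven and the evidence is narrow, so test your chamomile.

Prepare solvent standards, spikes after cleanup and spikes before extraction at equivalent levels around the limit. Run triplicates with and without protectant, and call the blank-subtracted responses A, B and C. A low B/A points to the measurement, while a low C/B points to the preparation. You need C/A of 70–120% and a relative standard deviation of at most 20%.

If the oxon fails, try injecting without protectant, calibrating in matrix or using standard addition. Confirm your choice with an independent spike at the limit, and then measure the shipment again.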